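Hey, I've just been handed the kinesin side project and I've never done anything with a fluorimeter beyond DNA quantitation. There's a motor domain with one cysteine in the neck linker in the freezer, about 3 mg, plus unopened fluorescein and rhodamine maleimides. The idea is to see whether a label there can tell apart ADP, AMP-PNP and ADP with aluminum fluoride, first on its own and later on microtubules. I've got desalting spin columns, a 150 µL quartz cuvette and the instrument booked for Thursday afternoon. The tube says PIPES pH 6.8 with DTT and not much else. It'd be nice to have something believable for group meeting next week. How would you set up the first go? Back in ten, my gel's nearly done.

I'd use rhodamine, which is more photostable and less pH-sensitive, and label before Thursday.

1. Desalt 0.5 mg into PIPES pH 6.8, 100 mM NaCl, 2 mM MgCl2 and 20 µM ADP, since DTT consumes maleimide.
2. Add twofold excess dye overnight, dark and on ice. Quench with DTT, desalt twice, and check labeling by absorbance.
3. Scan 200 nM protein, exciting at 545 nm and collecting 560 to 650 nm for tetramethylrhodamine.
4. Compare separate triplicates after 20 minutes with 1 mM ADP, 1 mM AMP-PNP, or ADP plus 0.2 mM AlCl3 and 5 mM NaF.
5. Repeat with quenched free dye to catch artifacts.

Little difference would still be a believable result, because neck linker docking depends much more on nucleotide once microtubules are present.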